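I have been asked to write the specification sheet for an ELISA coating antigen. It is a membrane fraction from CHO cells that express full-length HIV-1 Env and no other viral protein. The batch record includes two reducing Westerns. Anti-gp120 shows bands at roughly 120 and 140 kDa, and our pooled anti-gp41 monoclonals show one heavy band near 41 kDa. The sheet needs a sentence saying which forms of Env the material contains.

I could write "fully processed, with two gp120 glycoforms," but that assumes our pool sees precursor. A pool can stain free gp41 heavily and miss gp160, which can migrate near 140 kDa. I would then be overstating cleavage by the upper band's whole share.

The most useful check is a parallel blot with 2F5, against the membrane-proximal external region, at 2 µg/ml. I will confirm that our Env has the epitope and include known gp160 and membranes from parental cells. Specific staining of the upper band alone, however faint, supports precursor. A blank tells me nothing unless a similar amount of control gp160 shows up.

Next I will digest denatured, reduced membranes to completion with PNGase F and probe with anti-gp120. Glycoforms should merge near 60 kDa, whereas precursor leaves a second product near 90 kDa. Preferential binding of GNA lectin to the undigested upper band would add support.

The evidence for this antibody blind spot is narrow, so our CHO material needs its own checks. Meanwhile, my draft reads "gp120, gp41 and putative uncleaved gp160."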